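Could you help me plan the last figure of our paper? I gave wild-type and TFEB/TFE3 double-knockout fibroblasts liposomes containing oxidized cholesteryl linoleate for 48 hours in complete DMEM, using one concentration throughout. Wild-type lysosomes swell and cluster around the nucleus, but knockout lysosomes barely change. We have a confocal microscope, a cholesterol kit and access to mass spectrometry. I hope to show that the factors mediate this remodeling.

Find out how much lipid each line takes in, so that you can dose them to the same internal load. Feeding does not make these factors irrelevant to uptake. Double knockouts in complete medium can accumulate less dextran and no detectable additional cholesterol from liposomes, so yours may look protected because little gets inside. Support for this is thin and other labs' results are mixed, which makes your own measurement decisive.

1. Set up a concentration and time grid with corresponding vehicle liposomes. Include higher concentrations for the knockouts and harvests well before 48 hours, since late content reflects retention too.
2. Wash the cells and use your kit to measure total cholesterol, including esters. Calculate load = treated cholesterol per milligram of protein − vehicle cholesterol per milligram of protein. Check on the confocal that labeled cargo reaches lysosomes.
3. Alongside this, run a short dextran pulse with a pH-insensitive fluorophore. Set the microscope so that wild type is unsaturated, keep those settings, and make sure that the knockouts, probably dimmer, are above background.
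4. Choose dose pairs giving matching low, medium and high loads. Your figure depends on this choice. Vary concentration before time, since remodeling also depends on duration. Check each vehicle dose for toxicity and include your original equal-dose condition.
5. Repeat the imaging with fresh load measurements. Fit remodeling = genotype + load + genotype × load, using only overlapping loads. If both lines follow one curve, delivery probably explains your result. If they separate, you have support for a role after uptake.
6. Should the knockouts never reach comparable loads, report that role as undetermined. Consider another delivery route or acute depletion after loading.
7. Finally, examine nuclear translocation and target transcripts in treated wild type. Without those changes, mediation is harder to argue. An add-back alone will not settle it, because it could simply repair uptake.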